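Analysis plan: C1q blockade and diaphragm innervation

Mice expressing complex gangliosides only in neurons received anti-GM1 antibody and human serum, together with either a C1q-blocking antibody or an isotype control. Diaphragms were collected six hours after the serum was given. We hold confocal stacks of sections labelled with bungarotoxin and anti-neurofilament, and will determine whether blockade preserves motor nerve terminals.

These images arise from antibody binding to neurofilament, whether intact or broken. Six hours after injury, fragments can remain over the endplate, so intensity and positive counts can credit damaged terminals as preserved and conceal protection.

We will therefore select at least 100 endplates per mouse using bungarotoxin alone. A blinded observer will classify each terminal as normal (continuous branches), fragmented (disconnected pieces, however bright) or absent. The primary outcome will be 100 × normal / (normal + fragmented + absent), with mice as replicates. Fragmented terminals will always count as injured.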